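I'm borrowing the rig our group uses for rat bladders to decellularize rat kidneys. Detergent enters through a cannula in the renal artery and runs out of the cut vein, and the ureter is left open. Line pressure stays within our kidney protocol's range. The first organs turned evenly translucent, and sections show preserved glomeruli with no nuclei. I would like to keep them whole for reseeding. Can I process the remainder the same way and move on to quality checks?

Yes, keep them whole and carry on. The trouble associated with that rig arises when detergent is pumped into a bladder's lumen and can escape only through the urethra. The sac fills, loses matrix and retains more DNA, which is why its apex is cut off. Your cannula is in an artery, so fluid travels through the vascular bed and exits by the vein. Cutting an extra outlet would only sever vessels that you need for reseeding.

1. Follow the same kidney protocol, including its flow settings and full rinse, and keep logging pressure.
2. Sample both cortex and medulla from representative scaffolds for DAPI staining and DNA measurement.
3. Judge DNA against the usual ceiling of 50 ng per milligram of dry tissue. For samples weighed wet, divide the content by (1 − water fraction).
4. Measure collagen and glycosaminoglycans alongside native kidney.
5. Screen an extract for cytotoxicity, since leftover detergent can kill the cells you add.

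If those checks are satisfactory, proceed to reseeding.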